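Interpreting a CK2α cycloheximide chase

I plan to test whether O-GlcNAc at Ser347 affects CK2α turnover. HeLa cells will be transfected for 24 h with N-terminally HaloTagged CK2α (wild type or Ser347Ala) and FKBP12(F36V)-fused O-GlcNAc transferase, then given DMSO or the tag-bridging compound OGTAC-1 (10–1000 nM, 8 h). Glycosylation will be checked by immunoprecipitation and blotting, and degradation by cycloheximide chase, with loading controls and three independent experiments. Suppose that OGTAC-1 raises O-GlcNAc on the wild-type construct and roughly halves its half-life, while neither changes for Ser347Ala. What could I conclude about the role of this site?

You could reasonably conclude that Ser347 is the main site of the induced glycosylation and that O-GlcNAc there speeds the turnover of tagged CK2α in HeLa cells.

The alternative worth considering is that the compound destabilises the protein simply by occupying HaloTag or holding a bulky transferase against it. For that to explain your result, it would have to spare the mutant. Yet Ser347Ala carries the same tag, and the substitution lies in the flexible C-terminal tail, so it should bind the compound and recruit the enzyme just as well. Its unchanged half-life also argues against toxicity or a general increase in protein degradation.

Alanine does remove any other modification possible at that serine, but your key comparison is compound against DMSO within each construct, and the treatment specifically recruits a glycosylating enzyme. The extra sugar and the faster decay appear together and disappear together when the acceptor is removed. A halved half-life corresponds to roughly double the degradation rate constant, making Ser347 a site where O-GlcNAc promotes CK2α degradation.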